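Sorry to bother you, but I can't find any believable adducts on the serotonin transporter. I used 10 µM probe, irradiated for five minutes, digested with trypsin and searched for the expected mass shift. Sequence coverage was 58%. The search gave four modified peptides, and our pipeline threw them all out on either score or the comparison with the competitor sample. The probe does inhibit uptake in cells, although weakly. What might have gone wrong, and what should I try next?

Most likely the labeled peptides are too scarce and hydrophobic to detect. Check whether your 58% covers the binding site helices (TM1, 3, 6, 8 and 10). If not, try chymotrypsin, keep the digest in an MS-compatible detergent, and use a C8 or C4 column.

If they are covered, suspect low occupancy or poor photolysis. Try 30 to 100 µM probe, guided by its IC50 and solubility, in sodium-containing buffer with 10 µM paroxetine as competitor. Follow the probe's absorbance during irradiation to set the exposure.

Before repeating anything, search again allowing any residue and neutral loss of the probe, since fragile adducts score badly. Inspect all four spectra. Keep convincing adducts that failed only on competition as unresolved, since a weak competitor may not protect a real site. Check whether they saturate in a probe titration, and retest competition at the lowest measurable probe concentration.

If peptides remain elusive, confirm competable labeling by gel with a clickable analog, then enrich using cleavable biotin.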